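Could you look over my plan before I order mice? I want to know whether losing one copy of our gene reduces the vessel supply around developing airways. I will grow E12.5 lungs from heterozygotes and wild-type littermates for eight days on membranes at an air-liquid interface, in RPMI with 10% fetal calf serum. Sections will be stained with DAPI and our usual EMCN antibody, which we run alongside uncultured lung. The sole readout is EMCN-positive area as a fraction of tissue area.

Your vessel marker is EMCN, and that matters in an eight-day explant. Lungs grown this way for about a week fail to reproduce the in vivo patterns of the endothelial marker KDR and the mesothelial markers WT1 and ALDH1A2, even in controls, although that judgment comes from images without measurements. If you were outlining vessels with KDR or scoring the pleura, you could mistake an ordinary feature of these cultures for a genetic defect.

Your readout uses none of those three. EMCN still labels endothelium much as it does in vivo, and you already stain uncultured lung beside it, so the design needs nothing extra.

Culture both genotypes side by side, then fix, section and stain them together. Image comparable regions at the same settings, with the genotypes coded. Apply one thresholding rule, divide EMCN-positive area by tissue area, and average the sections to get one value per embryo. Compare the genotypes across several litters. Order the mice and run the experiment as you have planned it.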